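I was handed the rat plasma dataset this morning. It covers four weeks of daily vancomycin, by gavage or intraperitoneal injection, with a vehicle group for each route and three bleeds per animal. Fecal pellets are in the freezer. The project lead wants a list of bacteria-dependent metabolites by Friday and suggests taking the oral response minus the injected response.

First I must test whether injection left the gut alone. Despite mainly renal clearance, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid, so subtraction could erase microbial effects.

I'll compare each arm with its vehicle. If the profiles match and several secondary bile acids keep falling after injection, I won't subtract. Hippuric acid alone can't decide this, since it also depends on the host. Rising taurine-conjugated primary bile acids would indicate gut exposure more selectively, but flat levels won't exclude it. Intestinal delivery remains unproven, so I'll submit those pellets for drug measurement and sequencing.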